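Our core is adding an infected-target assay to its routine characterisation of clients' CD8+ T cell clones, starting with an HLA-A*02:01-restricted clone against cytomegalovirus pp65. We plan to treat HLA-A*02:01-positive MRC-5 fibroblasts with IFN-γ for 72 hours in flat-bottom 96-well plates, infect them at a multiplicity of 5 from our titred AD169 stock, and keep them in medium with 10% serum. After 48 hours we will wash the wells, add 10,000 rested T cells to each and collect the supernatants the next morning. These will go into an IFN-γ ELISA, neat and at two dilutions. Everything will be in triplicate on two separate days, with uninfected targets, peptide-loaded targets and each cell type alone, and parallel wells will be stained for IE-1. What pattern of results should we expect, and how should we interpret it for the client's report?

You should see strong IFN-γ release with peptide-loaded targets, a clear but probably smaller response to infected targets, and little from uninfected targets or either cell type alone. The size of the infected response is hard to predict. By 48 hours, AD169's US2, US3, US6 and US11 proteins are suppressing class I presentation, although your pretreatment and the abundance of pp65 should preserve recognition. A weak response beside a good peptide result therefore need not mean a poor clone.

Several other things could put IFN-γ in those wells. Leftover pretreatment cytokine is unlikely after washing and would appear with targets alone. Alloreactivity to MRC-5 would appear with uninfected targets. Activation by infection-induced cytokines is not formally excluded, but fibroblasts are unlikely to drive much release from a rested clone that way. Your dilutions should also stop ELISA saturation from making unequal responses look alike.

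The real ambiguity is where the antigen comes from. AD169 virions and dense bodies carry a great deal of pp65, which fibroblasts can process and present without expressing any viral genes. At a multiplicity of 5, this could plausibly still contribute at 48 hours, even if pretreatment has restricted the infection. IE-1 staining shows how many cells began viral gene expression, but cannot tell you whether the presented pp65 was delivered or newly made. That would matter for a claim about productively infected cells. For routine characterisation, either source shows that the clone sees naturally processed viral antigen, so an inactivated-virus arm would not change your conclusion.

Run the assay as planned. If infected targets clearly exceed the negative controls on both days, report that the clone recognises IFN-γ-pretreated, AD169-exposed HLA-A*02:01-positive fibroblasts, consistent with presentation of incoming or newly synthesised pp65. Give the peptide response and IE-1-positive percentage alongside, without implying killing or control of viral replication.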